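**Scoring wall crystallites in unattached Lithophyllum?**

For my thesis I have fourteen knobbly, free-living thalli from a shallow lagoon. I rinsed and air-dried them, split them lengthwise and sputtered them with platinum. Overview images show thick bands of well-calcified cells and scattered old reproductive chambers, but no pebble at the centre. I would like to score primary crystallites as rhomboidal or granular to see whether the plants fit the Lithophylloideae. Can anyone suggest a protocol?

**Top answer:** Most people would magnify those thick bands, because they are easy to find and heavily mineralised. Unfortunately, that tissue is perithallus, where primary crystallites frequently appear ragged or granular even in a plant that makes good rhomboids. You could get a consistent score and still be wrong. The regular plates are in the hypothallus, and your old chambers are the way to find it.

1. Check each vertical break at low magnification for surviving basal hypothallus. Without a core, you may have none.
2. Next, visit the chambers, which are buried conceptacles. Search above each roof, close to the pore canal, for cells growing sideways across it. This is secondary hypothallus, and it deserves most of your search time.
3. Increase the magnification on the seams between its filaments. Read only the outermost wall layer, where crystallites parallel the cell membrane. Ignore the granules coating the lumen, and note the radial secondary rods separately.
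4. Find a patch facing you. Expect thin, crowded rhomboids around 0.3–0.4 µm across, sometimes several layers deep. Seen from the side, they resemble rods running around the cell.
5. Repeat in several cells and write the tissue beside each score. Only compare plants within one tissue. Finding grains in the perithallus as well is no contradiction.
6. When neither kind of hypothallus turns up, fall back on the side walls of the epithallus and meristem. Clear epithallial rhomboids are only occasional, so leave the shape undetermined if you see nothing but irregular grains.

Primary rhomboids plus radial secondary rods favour Lithophylloideae. Naming species takes DNA or further characters.

Bear in mind that the evidence is narrow and reports from other labs are mixed, so your lagoon may differ. Run the protocol on sequenced material first, especially before trying other genera. Published clade schemes rely on epithallial and meristem walls, and hypothallial rhomboids have not been shown to be exclusive to this subfamily.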